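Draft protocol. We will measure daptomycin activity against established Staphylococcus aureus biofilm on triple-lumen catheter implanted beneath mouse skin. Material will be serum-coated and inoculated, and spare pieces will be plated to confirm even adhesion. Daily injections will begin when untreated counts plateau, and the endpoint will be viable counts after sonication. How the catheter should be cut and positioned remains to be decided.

Comments. Uneven starting loads are the usual concern, but your spare pieces cover that. The undecided step matters because it sets how much material lies between an applied agent and its target. Whatever the agent cannot penetrate comes through unchanged and seems resistant. Coarse cellulose powders, for example, can survive an acid treatment that dissolves finer ones, probably because the acid soaks in too slowly.

Here the inaccessible interior would be three narrow channels. If they stay closed, sonication may recover bacteria that scarcely met daptomycin, and you would underrate the drug. Whether this particular antibiotic penetrates adequately would need testing.

Subcutaneous lumens carry no blood and become packed with host tissue and immune cells, probably protecting the biofilm within. Write the missing section as follows.

1. Cut equal lengths of 0.5 to 1 cm, and split them lengthwise, checking that all three channels are open.
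2. Coat overnight in serum, incubate with about 10⁶ cells/mL for 90 minutes at 37°C, and rinse.
3. Implant every piece, including controls, with its opened lumens facing down against the tissue.
4. Before closing, confirm that none has turned over or overlaps another.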